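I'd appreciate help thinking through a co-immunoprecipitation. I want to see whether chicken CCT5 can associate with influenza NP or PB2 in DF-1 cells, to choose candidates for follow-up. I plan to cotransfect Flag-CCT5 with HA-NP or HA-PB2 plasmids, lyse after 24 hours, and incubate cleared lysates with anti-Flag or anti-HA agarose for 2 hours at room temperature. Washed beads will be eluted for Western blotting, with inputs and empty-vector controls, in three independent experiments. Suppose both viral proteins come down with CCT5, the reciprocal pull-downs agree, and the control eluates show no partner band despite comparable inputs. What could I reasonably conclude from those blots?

If these candidates later failed despite clean blots, I would look first at what the empty-vector controls cannot see. They exclude sticking to beads, but CCT5 is a chaperonin subunit and might bind many overexpressed, incompletely folded proteins. That is quite plausible, although being a folding client would still be a real association worth following up. An unrelated HA-tagged protein expressed at a similar level would show how selective it is.

The complexes could also form during the two hours in warm lysate, or be bridged by other CCT subunits or by RNA, which NP binds readily. Reciprocal pull-downs would look the same in each case. These possibilities matter for a claim of direct binding inside cells, but much less for choosing candidates. Mixing separately transfected lysates and adding RNase would help address them later.

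You could reasonably conclude that tagged CCT5 associates, directly or indirectly, with both NP and PB2 in extracts of cotransfected DF-1 cells, and that neither association needs other viral proteins. Both deserve follow-up. The blots would not establish direct contact or a role in replication, so I would next test endogenous CCT5 in infected cells.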